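When is a second test worth nothing? Gene targeting in mice can leave a normal copy beside the mutant one. In carriers, both blotting and sequencing suggest clean replacement, because the other chromosome supplies normal sequence anyway and masks the extra copy.

Likewise, a protein released from a tether to time its export can lag in starved cells, possibly because release itself slows. More proteins on that tether cannot prove a general transport defect. In both cases, the confirmation inherits the original weakness.

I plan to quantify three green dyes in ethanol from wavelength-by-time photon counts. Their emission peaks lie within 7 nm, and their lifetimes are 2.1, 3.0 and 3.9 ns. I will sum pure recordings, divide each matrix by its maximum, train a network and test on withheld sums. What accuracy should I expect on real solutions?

My test data are built like my training data, so any fault in the construction will pass unseen. Summing is my common tether. The network will probably learn tiny spectral differences that real mixtures don't quite reproduce. I expect excellent synthetic scores, yet real errors could reach ten points or more, and I can't say which dye will gain.

I'll therefore sum first, drop dim channels with one fixed mask, and divide each remaining channel's decay by its own peak, treating real samples identically. The evidence for this is limited, so I'll compare both scalings on real mixtures of known composition.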